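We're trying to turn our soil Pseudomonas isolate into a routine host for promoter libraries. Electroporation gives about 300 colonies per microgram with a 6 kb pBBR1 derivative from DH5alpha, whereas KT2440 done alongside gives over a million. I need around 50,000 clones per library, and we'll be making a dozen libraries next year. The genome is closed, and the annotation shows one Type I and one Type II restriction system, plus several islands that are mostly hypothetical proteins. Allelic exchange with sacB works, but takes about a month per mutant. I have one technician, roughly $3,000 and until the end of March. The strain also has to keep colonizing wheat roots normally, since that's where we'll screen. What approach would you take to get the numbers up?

I'd bet on restriction, and build a markerless restriction-deficient host after a one-week check. Extract the plasmid from an isolate transformant and electroporate it back alongside equal amounts from DH5alpha and a dam/dcm-negative strain.

- If only the isolate's own prep gives a large increase, delete hsdR and the Type II endonuclease gene. Keep the methyltransferases and hsdS to preserve native methylation, since losing it might derepress a methylation-dependent nuclease that attacks your DH5alpha DNA.
- If unmethylated DNA helps greatly, suspect a methylation-dependent nuclease in an island. Check REBASE, DefenseFinder and PADLOC for targets.
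- If neither helps, optimize growth phase and try room-temperature 300 mM sucrose washes, 2.5 kV in 2 mm cuvettes and two hours of recovery.

Build both single deletions in parallel, then the double. Allow two to three months and roughly $1,500, including resequencing. Reserve the last month for a 1:1 wheat root competition against the parent.

A 100-fold gain gives 30,000 colonies per microgram, so a few pooled electroporations would cover each library. Assemble libraries in E. coli first, since supercoiled DNA transforms much better.

Meanwhile, try triparental mating with pRK2013, provided your vector retains mob. Conjugation often partly escapes restriction and could deliver 50,000 clones into the unmodified isolate. Keep matings to a few hours to limit siblings, and check library evenness by amplicon sequencing.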